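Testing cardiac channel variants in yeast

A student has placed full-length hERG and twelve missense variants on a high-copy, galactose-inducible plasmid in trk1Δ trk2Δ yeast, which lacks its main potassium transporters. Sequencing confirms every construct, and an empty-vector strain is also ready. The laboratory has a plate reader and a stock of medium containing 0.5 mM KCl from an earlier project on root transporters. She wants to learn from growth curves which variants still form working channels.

A quick run in that medium would make every allele look dead, including unmutated hERG. Efficient uptake proteins support growth at 1 mM KCl or less, but hERG needs about 5–10 mM. Probably the very negative yeast membrane potential keeps this depolarisation-activated channel mostly shut. Selection must therefore sit just below the concentration at which empty-vector cells begin to grow.

Pregrow unmutated hERG and empty vector in 100 mM KCl and wash thoroughly. Inoculate at OD 0.05 into inducing medium, buffered to pH 6.0 without potassium, containing 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl. Record for four to five days at room temperature.

Take each growth rate as the slope of ln(blank-corrected OD) against time. Choose the concentration where hERG most reproducibly and widely exceeds a nearly flat empty vector. Score variants there against both controls and a known inactive allele, checking for similar growth at 100 mM. Results differ between laboratories, so confirm rescue in your own strain before classifying anything.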